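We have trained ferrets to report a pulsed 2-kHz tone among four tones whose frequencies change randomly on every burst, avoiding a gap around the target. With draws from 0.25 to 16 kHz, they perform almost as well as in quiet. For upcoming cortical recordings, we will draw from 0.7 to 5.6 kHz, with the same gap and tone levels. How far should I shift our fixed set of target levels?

Extend it upward by about 20 dB. Energy arithmetic suggests only a few decibels, but it misses how much harder a target becomes to pick out when all the random tones lie within three octaves around it. Masking can become as strong as if the tones occupied the gap. Measure each ferret's threshold with four tones within a third of an octave of 2 kHz, keeping level and timing, and center your target levels there. The 20-dB allowance comes from limited human evidence, so interleave both ranges in your ferrets before recording.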